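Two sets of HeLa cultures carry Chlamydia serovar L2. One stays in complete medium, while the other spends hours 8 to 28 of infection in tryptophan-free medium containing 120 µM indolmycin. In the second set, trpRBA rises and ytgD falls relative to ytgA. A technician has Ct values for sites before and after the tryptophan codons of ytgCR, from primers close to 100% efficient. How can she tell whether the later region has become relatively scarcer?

Begin with whether these cultures could show downstream loss, or polarity. False negatives arise with medium withdrawal alone, which can trigger trpRBA and persistence without polarizing ytgCR. Here indolmycin blocks tryptophanyl-tRNA charging, and the lowered ytgD:ytgA demonstrates a polarity response. The ordinary calculation can go ahead.

Each transcript containing a target site can contribute cDNA for that site. Transcripts that end early contribute only to the upstream site. With doubling at each cycle, N starting copies reach a threshold amount T when N × 2^Ct = T. Hence N = T × 2^(−Ct).

Dividing downstream copies by upstream copies gives:

N3′/N5′ = (T3′/T5′) × 2^(Ct5′ − Ct3′).

RNA input cancels because both assays use the same cDNA. The threshold factor cancels between conditions, so define R = 2^(Ct5′ − Ct3′) and calculate R(treated)/R(fed).

A value reliably below one across biological replicates indicates polarity. A value near one means none was detected under this treatment. Since RNA decay can also remove downstream template, the calculation cannot establish termination.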